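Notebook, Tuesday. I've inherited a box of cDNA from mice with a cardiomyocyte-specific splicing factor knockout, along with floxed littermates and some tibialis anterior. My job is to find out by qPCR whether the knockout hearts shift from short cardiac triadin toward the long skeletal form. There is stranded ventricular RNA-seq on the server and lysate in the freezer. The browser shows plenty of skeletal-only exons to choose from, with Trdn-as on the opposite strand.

Those far exons tempt me, but where does Trdn-as start? Its promoter is inside Trdn, and in heart it also sends out a sense RNA that splices its own unannotated first exon onto them. I'd get the same amplicon from both transcripts, a padded littermate baseline and too small a fold change.

So my forward primer has to sit before that promoter. I'll locate it and the cardiac terminal exon, then check where sense coverage restarts in our reads. I'll amplify from shared sequence around exon 8 into skeletal exons 9–10 or thereabouts, staying out of the cardiac end. The product must be spliced, as Trdn-as reaches exon 8.

I know of no measurement of the bias, so I'll run a distal pair too. Each gets Q = E^(tibialis Cq − heart Cq), with E the per-cycle amplification factor. If distal Q is far higher, I'll confirm the internal start by 5′ RACE.

TRISK51 could contribute to my upstream product, so I'll blot the lysates before writing "TRISK95" anywhere.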